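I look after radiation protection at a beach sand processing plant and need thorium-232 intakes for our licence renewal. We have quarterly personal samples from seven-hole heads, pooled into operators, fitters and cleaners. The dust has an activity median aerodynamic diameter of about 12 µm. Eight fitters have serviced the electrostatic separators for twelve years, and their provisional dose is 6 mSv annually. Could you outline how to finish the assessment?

Your priority is a bioassay check on those fitters, whose real intakes could be several times the recorded ones.

1. Confirm that their predicted urinary thorium exceeds the ICP-MS detection limit and levels in unexposed controls. Collect repeated 24-hour samples, and add lung counts if burdens should reach 10–30 Bq.
2. Model twelve years at 1 Bq/day with current ICRP biokinetics, Type S absorption, nose breathing and 12 µm dust. Divide each background-corrected measurement by its prediction to get Bq/day. Test other dissolution and breathing assumptions.
3. Repair the air estimate too. Your heads may read twofold low or worse at this size, so use a validated sampler and correct alpha self-absorption. Sample fitters individually, use arithmetic means, and allow 1.7 m³/h for heavy work. Divide chain alpha activity by six, assuming equilibrium.
4. Compare both estimates over the same twelve years. Where they keep disagreeing, investigate sampling, grouping and respirator use, then reassess the individual.

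Do not simply scale everyone up. The evidence for a typical ratio is narrow and model-dependent.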